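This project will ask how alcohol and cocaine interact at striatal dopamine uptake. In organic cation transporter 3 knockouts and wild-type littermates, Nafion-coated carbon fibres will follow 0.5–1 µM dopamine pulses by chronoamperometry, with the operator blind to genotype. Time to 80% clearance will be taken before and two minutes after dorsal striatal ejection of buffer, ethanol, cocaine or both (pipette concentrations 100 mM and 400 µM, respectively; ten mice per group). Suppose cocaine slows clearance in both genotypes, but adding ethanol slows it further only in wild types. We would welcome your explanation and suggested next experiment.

Cocaine blocks the dopamine transporter but largely spares organic cation transporter 3 (OCT3), leaving a second clearance route. If ethanol inhibits that route, it should add to cocaine's effect only in wild types.

Could altered cocaine sensitivity in knockouts mimic this pattern? Cocaine would have to slow their clearance so much that no further effect could register. However, the deletion leaves cocaine's target in place, and the dose works in both genotypes. Even full blockade of that target would leave ethanol free to act on any separate route that remained. The cocaine-only groups would expose a large sensitivity shift, and the ethanol-only groups test OCT3 dependence without cocaine, so the design already covers this possibility.

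The best explanation is that ethanol inhibits OCT3-dependent dopamine clearance, adding to cocaine's blockade of the dopamine transporter. Next, apply an OCT3 blocker such as corticosterone with cocaine, with and without ethanol. It should mimic ethanol and prevent its further effect in wild types, while adding nothing in knockouts.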